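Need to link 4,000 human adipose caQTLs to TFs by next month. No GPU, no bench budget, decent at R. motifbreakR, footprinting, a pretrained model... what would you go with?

I'd use motifbreakR for the main analysis, since 4,000 variants plus controls is manageable on a laptop. Use JASPAR CORE vertebrates or HOCOMOCO, with filterp = TRUE, threshold = 1e-4 and method = "ic". Check reference alleles against your genome build, and time 100 SNPs first.

Score fine-mapped variants, or leads and proxies (r² above 0.8) inside the affected peak, because the lead often isn't causal. Compare disruption rates with five to ten non-QTL peak SNPs each, matched for GC, allele frequency, accessibility and TSS distance. Then ask whether the stronger motif allele is also the more accessible one. Report motif families, using adipose expression to nominate members.

If this is bulk tissue, split peaks by cell type using public adipose single-nucleus ATAC data, such as CATlas, and draw controls within each group. Otherwise CTCF and AP-1 can dominate while PPARG and C/EBP get diluted.

With a spare week, add a pretrained ChromBPNet model if you can find a suitable adipose or adipocyte one. It captures sequence context, and scoring a few thousand variants is feasible on a CPU. Save the slower attribution step, which reveals the motif, for top hits.

TOBIAS footprinting is worthwhile only as supporting evidence if you have deep BAMs, since many factors leave weak footprints. Overlap with published adipocyte ChIP-seq is quicker.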